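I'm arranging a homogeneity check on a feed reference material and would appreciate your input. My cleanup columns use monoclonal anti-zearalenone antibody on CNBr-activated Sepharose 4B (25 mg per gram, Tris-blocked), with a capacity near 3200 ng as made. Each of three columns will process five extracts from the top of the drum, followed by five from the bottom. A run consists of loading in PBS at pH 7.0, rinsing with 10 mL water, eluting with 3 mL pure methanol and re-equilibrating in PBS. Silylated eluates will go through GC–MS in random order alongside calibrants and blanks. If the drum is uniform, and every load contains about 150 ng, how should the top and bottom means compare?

Because the bottom extracts always run later, antibody damage from methanol could make them read low. However, 150 ng uses only about 5% of the starting capacity. To fall below that load by the tenth run, a column would have to lose roughly 30% of its capacity at every elution. Covalently coupled antibody, briefly exposed and returned to PBS, usually declines much more slowly. Even a 15% loss per cycle would leave roughly 740 ng, about five times the load, so recovery should remain essentially steady.

The top and bottom means should agree within ordinary analytical scatter, both corresponding to about 150 ng per load, less the same small recovery loss.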